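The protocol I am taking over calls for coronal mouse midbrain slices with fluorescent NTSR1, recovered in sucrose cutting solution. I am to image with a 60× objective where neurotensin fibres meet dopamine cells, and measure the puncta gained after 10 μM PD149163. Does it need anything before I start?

It treats "nothing added" as "nothing bound", although the specimen has a ligand of its own. Such controls can be partway to the treated state. Even a receptor modelled alone by AlphaFold can put its tail where a partner belongs, probably biasing it open.

Here the blade probably liberates neurotensin, so receptors would enter the cell during recovery. With a speckled baseline and a depleted surface, I would underestimate the agonist's effect.

So it needs one change. I will add the reversible antagonist SR48692, at 1 μM, for the 30-minute recovery at 33 °C and all subsequent holding. It comes off only on the microscope, where I take a baseline in drug-free ACSF. Carryover won't abolish the response to this much agonist, so I will look for separation from untreated slices by 15–30 minutes.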